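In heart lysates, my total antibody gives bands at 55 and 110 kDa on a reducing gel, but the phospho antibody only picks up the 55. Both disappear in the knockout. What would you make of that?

My best bet is that the 110 is an SDS-resistant dimer. The knockout shows that both bands depend on your gene, but I wouldn't yet conclude that only the monomer is phosphorylated. There are three main possibilities.

1. The phospho signal at 110 is below detection, especially if that band is the weaker one. Compare loadings that give equal total signal for the two bands, or enrich by immunoprecipitation.
2. The dimer lacks the phosphate or masks the epitope, since an assembly that survives SDS can hide one epitope while exposing another. Try 2× SDS buffer with fresh 100 mM DTT, comparing 37 °C for 30 minutes, 95 °C for 5 minutes and unheated 8 M urea. Dissociation may take longer, so if the 110 persists, try 15, 30 and 60 minutes at 95 °C as starting points, going cooler and longer if the protein aggregates or fragments. If the 110 collapses and phospho signal at 55 rises, that suggests masking. If only total signal rises, it was probably largely unphosphorylated, provided the phosphate survives the treatment.
3. The 110 is a longer isoform or covalent adduct in which the site is absent or unmodified. If it survives even prolonged treatment, check the annotated cardiac transcripts and send the immunoprecipitated band for mass spectrometry.

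I'd start with the sample buffer comparison, adding a lambda phosphatase control, since the knockout doesn't prove phospho specificity. For fresh lysates, include 20 mM NEM alongside phosphatase inhibitors to stop disulfides forming during homogenization.

Meanwhile, report phospho 55 over total 55 and track the 110 separately, because redistribution between them could change your ratio.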